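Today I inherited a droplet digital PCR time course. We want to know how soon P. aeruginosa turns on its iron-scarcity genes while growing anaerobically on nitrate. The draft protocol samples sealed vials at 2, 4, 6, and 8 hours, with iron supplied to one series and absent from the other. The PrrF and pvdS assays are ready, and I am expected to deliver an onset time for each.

A rushed answer would call two flat curves a late or missing response. Without added iron, nitrate-respiring cells almost stop growing and barely induce either transcript. Precise droplet counting cannot fix that, and poor growth or low cellular iron would not validate my treatment.

I need cells that keep dividing, so I will withhold Fe(II) with calprotectin in replete medium. Both series get 10 mM nitrate, 5 µM Fe(II), 1 mM calcium, 6 µM zinc, 0.3 µM manganese, and 0.1 µM apiece of copper and nickel. I will seed unstarved cells at OD600 0.05 and incubate at 37°C, using separate purged, acid-washed glass vials for each time.

Other groups' results are mixed, and the support is mainly for 8 hours, so I must check this first. I will try 0, 10, and 20 µM protein with matched buffer, keeping the smallest dose that raises PrrF while viable counts climb.

I will also assay feoB and phuR for confirmation, nirS against an aerobic sample for anaerobiosis, and znuA and mntH2 because calprotectin binds other metals.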